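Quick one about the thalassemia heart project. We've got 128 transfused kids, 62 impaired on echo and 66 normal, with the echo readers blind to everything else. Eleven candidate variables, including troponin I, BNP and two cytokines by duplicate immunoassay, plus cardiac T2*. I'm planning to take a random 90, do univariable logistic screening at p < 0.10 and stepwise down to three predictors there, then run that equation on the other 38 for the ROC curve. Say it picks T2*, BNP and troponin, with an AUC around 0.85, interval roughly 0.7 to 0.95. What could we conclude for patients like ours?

If this equation later disappointed, where would I look? My first suspect would be stepwise selection, since eleven candidates and roughly 44 impaired children in the training set leave room for chance patterns. But screening, selection and fitting all happen within the 90, and the other 38 only meet the finished equation. Overfitting could make the chosen trio unstable, but it wouldn't systematically inflate that test AUC. Inflation would need leakage, such as trying several splits or revising the model afterwards, and neither is planned.

Could I simply have drawn a flattering 38? With about 18 impaired children that is possible, but the interval already expresses it, and even its lower end is well above chance. Blinded echo reading also makes it unlikely that the markers influenced the labels.

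I'd conclude that T2*, BNP and troponin together distinguish impaired from normal echo findings in children like yours, with an internally validated AUC of about 0.85, compatible with anything from moderate to excellent discrimination. That applies to current impairment, and it doesn't establish that these are uniquely the best three predictors. I'd go ahead as planned, then check calibration and any cut-off in a fresh cohort before using it for clinical decisions.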